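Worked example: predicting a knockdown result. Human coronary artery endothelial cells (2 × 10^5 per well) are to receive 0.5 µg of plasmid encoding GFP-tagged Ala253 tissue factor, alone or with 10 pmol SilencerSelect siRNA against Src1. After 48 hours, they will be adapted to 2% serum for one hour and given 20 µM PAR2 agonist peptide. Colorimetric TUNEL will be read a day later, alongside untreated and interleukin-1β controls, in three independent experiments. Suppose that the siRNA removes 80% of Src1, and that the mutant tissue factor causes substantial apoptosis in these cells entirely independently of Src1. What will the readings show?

The knockdown leaves 20% of Src1 in place. Residual kinase can sometimes sustain a signal, so it is natural to ask whether incomplete silencing will shape the result. For that to happen, the route from mutant tissue factor to apoptosis would have to pass through Src1. Here it does not, so removing 80% or all of the protein would leave that route working equally well.

Untreated cells should therefore give a low TUNEL signal, and interleukin-1β should raise it, showing that the assay detects apoptosis in these cultures. Cells expressing Ala253 tissue factor and given the PAR2 agonist will read well above the untreated baseline. Those that also received Src1 siRNA will read about equally high. Across the three experiments, the two transfected groups should differ only by ordinary variation, with no consistent rescue.

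The timing is suitable for seeing this. Forty-eight hours allows both plasmid expression and depletion of Src1, silencing normally persists through the following day, and that day gives DNA fragmentation time to develop. A Src1 blot would show a strong reduction even though the TUNEL signal had stayed up.

Expressed as the increase over untreated cells, the response with siRNA should be close to 100% of the response without it. The experimenter would correctly report that an 80% reduction in Src1 does not protect these cells from apoptosis induced by the mutant.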